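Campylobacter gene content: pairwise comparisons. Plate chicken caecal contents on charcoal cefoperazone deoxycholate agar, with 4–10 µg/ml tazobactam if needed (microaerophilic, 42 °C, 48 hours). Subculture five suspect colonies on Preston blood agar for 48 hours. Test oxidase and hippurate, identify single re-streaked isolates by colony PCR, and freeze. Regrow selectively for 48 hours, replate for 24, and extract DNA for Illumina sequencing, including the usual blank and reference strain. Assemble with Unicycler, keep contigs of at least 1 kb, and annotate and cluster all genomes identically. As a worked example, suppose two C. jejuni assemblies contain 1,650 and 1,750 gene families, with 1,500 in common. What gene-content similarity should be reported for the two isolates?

I start with what a gene family call responds to: a reading frame that was sequenced, assembled into a retained contig and recognised by the annotation. Here 150 families appear only in one isolate and 250 only in the other, so I want to know whether anything besides real gene content could produce 400 differences.

If the isolates were actually identical, what would I see? Contig breaks, the 1 kb cutoff and frameshifts in phase-variable genes would create some false absences. But C. jejuni has a small genome with few long repeats and usually assembles well from Illumina reads. With identical processing, I would expect roughly tens of discrepancies. Even if 40 of these differences were really shared genes, the similarity would rise by only about two percentage points.

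Could foreign DNA supply the extra families? Caecal contents can carry several Campylobacter strains and resistant E. coli, but re-streaking single colonies makes a mixture unlikely, and the blank checks the reagents. Totals of 1,650 and 1,750 also fit single C. jejuni genomes, whereas a substantial second species would inflate them conspicuously.

I also wonder whether genes could disappear during subculture. Losing a plasmid could remove a few dozen or more, but the common large Campylobacter plasmids are generally stable over so few passages. Real differences in prophages, plasmids, and capsule and lipooligosaccharide regions explain a gap of this size much more readily.

So I would take the counts as they stand. The union is 1,650 + 1,750 − 1,500 = 1,900 families, and I would report a Jaccard gene-content similarity of 1,500/1,900, or about 79%, equivalent to a distance of 0.21. I would name the index and give the shared and unique counts alongside it.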